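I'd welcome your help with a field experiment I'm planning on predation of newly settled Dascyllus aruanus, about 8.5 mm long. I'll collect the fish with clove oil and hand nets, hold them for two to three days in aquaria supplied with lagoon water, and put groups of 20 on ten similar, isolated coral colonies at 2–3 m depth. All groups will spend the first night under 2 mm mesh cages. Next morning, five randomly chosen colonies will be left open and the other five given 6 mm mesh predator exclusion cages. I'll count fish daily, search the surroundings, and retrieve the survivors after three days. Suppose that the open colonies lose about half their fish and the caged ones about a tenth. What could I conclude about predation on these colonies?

Clove oil and handling can harm fish this small, but both treatments share that history, including several days of recovery and a protected first night. The caged fish also show its scale: their 10% loss includes any handling deaths, so these cannot explain losing half on the open colonies.

You could conclude that predators excluded by 6 mm mesh caused most of the open-colony losses, about 40 percentage points over three days, or roughly eight fish per colony. Isolation and searches that turn up no strays support reading disappearance as death. Analyse the five colonies per treatment as your replicates, and report this as strong early predation on the transplanted settlers.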